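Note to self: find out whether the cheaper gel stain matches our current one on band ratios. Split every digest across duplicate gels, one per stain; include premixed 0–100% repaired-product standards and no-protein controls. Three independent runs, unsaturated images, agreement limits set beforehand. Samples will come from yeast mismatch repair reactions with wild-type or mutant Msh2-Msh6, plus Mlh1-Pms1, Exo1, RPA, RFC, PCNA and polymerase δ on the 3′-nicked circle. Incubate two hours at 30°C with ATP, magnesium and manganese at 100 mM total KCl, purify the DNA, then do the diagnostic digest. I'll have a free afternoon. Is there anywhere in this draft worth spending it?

Each digest is divided between the two gels, so whatever happens in the repair reaction reaches both stains equally. That matters when I consider the manganese. Besides supporting the Mlh1-Pms1 endonuclease, it can encourage nicking that is less dependent on a mismatch, and it lowers polymerase fidelity. Either could complicate a claim about a Msh2-Msh6 mutant. Here I only need DNA bands whose ratios can be measured twice, and a product made by an unintended route still serves.

The salt influences both specificity and yield, while two hours at 30°C might bring the active reactions to similar endpoints. Could I end up comparing stains over too narrow a range? The premixed standards run from zero to complete repair, so that range is covered whatever the enzymes do. I take dNTPs to be part of the reaction mix, since repair synthesis needs them.

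Exo1 could leave gapped molecules, and the two dyes may respond differently to single-stranded DNA or smears. That would be a real difference on the samples I intend to measure, and including actual reactions alongside clean standards allows it to show. Bound proteins could shift bands and manganese could disturb restriction specificity, but purification comes before digestion. Any remaining incomplete digestion is shared by both halves, and the no-protein controls show the starting background.

The stains themselves can alter migration, favour longer fragments or lose weak bands in background. Those are the very behaviours under test. Known mixtures will expose bias in either stain, and unsaturated images prevent clipping from manufacturing agreement. Using separate gels adds some loading and gel variation, but a ratio within a lane largely cancels loading, and three independent runs will show whether a discrepancy recurs. With the limits fixed beforehand, I also cannot talk myself into accepting a marginal match.

Tuning the metal or salt would answer a question about repair mechanism without changing which stain I buy. I will run the comparison as written and keep the afternoon free.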